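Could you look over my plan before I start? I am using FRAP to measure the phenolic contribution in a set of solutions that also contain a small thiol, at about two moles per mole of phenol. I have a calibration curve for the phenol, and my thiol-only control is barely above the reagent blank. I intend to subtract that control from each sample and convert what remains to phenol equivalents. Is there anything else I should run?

Your subtraction could leave the answer about twice too high, or nearly fivefold for some pairs, because thiols inflate FRAP readings when phenols are present. Even deducting one or two recycling electrons per thiol tends to undercorrect this bias.

Instead, mask the thiol with 2.5 molar equivalents of mercury(II) acetate, then add the reagent. Mercury is highly toxic, so collect everything as hazardous waste. Evidence beyond a few pure compounds is lacking, so confirm that a masked standard mixture reads within about 10% of its phenol alone. If you also need an additive total, run CUPRAC without mercury.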